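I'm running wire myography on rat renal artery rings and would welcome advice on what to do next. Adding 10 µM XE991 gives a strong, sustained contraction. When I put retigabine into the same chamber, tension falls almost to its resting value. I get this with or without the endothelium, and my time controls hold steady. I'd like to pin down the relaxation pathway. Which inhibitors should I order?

Hold the order until you know how thoroughly XE991 blocks this artery's channels, because contraction can follow partial inhibition. Your dose leaves Kv7.5-containing channels roughly half active, and retigabine can boost their current past its resting size. It does little for blocked Kv7.4.

Check subunit expression by quantitative PCR, then patch isolated myocytes in vehicle, XE991 and both compounds. Evidence across labs is mixed, so your vessels need their own test. Repeat the myography at a concentration you've shown blocks nearly everything. If relaxation persists then, investigate other pathways.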